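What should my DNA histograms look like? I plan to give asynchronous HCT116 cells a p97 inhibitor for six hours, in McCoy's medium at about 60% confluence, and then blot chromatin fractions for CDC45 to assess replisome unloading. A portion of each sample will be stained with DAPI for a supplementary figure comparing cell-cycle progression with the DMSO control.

**Best answer:** That figure would use the contents of a compartment as evidence of passage through it. Contents are set by arrivals and departures together, so they needn't track either one. In plants, a tagged protein can carry RNA into peroxisomes efficiently yet barely show up inside them, possibly because it is then destroyed or exported. Its cargo is what reveals the traffic.

Your compartments are cell-cycle phases. A block at one boundary piles cells up behind it, but a slowdown everywhere produces no pile. You would then assume normal progression and attribute all the extra CDC45 to defective unloading, although stalled forks retain it too.

Which pattern a drug produces has to be found by experiment. Six hours of p97 inhibition appears to stall every phase in human lines, so expect nearly normal histograms even if your cells are hardly moving.

To find out at your dose, label parallel dishes with 10 µM EdU for 20 minutes before treatment. Take a zero sample, wash, add drug or DMSO, and harvest midway, at six hours and when controls finish S phase. For undivided EdU-positive cells, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls should climb from about 0.5 towards 1. If treated cells fall behind, report that your CDC45 signal may include stalled as well as terminated replisomes.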